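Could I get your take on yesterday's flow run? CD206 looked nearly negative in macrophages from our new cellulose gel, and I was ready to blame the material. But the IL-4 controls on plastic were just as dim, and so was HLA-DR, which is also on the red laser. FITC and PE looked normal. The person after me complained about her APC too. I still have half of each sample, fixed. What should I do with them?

Keep them at 4°C in the dark and rerun them once the red laser has been checked, or on another cytometer. Two dim red-laser markers, dim positive controls and the next user's APC trouble point strongly to the instrument, so yesterday's run says nothing about CD206 in your gel.

1. If the cells are still in fixative, wash them into staining buffer now. Aim to run within a day or two, especially with tandems such as APC-Cy7.
2. Ask the facility to run QC beads. Weak or broad red-channel peaks would suggest laser power, alignment or delay, and an air bubble or partial clog can upset the timing too.
3. Before using any cells, confirm that compensation beads stained with your CD206 antibody are bright. If QC passes but these are dim, check the detector settings, then the antibody.
4. Run a little IL-4 control first. If CD206 and HLA-DR are back, acquire everything with fresh compensation and fixed unstained cells.

If the saved halves are unstained, test your antibodies on the control first, since fixation can damage epitopes. You could then also use CD206 in PE and avoid the red laser altogether.

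Should the control stay dim on a verified instrument, restain a portion with fresh antibody. I'd only question the gel if the controls recover and the gel samples don't.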